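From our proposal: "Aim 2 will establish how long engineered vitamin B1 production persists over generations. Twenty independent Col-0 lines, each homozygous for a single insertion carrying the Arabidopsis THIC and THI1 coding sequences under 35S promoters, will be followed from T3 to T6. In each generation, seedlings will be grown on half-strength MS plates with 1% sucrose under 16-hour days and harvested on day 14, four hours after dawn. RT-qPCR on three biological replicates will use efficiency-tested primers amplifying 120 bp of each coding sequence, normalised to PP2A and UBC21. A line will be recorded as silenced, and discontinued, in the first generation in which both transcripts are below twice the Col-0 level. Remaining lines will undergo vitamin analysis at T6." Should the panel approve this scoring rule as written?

Let's start with whether the measurement is sound. Efficiency-tested primers, two stable reference genes and three replicates should resolve large changes. THIC follows the clock, but we harvest at a fixed time, and homozygous single insertions remove segregation as a cause of lost expression.

Next we ask what twice Col-0 means. That sort of cutoff works when the native gene is weakly expressed, so that an active 35S copy towers over it. Here our coding sequence primers count native and transgenic RNA together, and both native genes are well expressed in green seedlings. THI1 is especially abundant, as suits a protein that is used up in a single turnover. A fully active transgene could add less RNA than the plant already makes and still fall below the cutoff.

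The native contribution also needn't stay fixed. THIC has a riboswitch in its 3′ untranslated region that lowers its transcript when thiamine diphosphate rises. A coding sequence transgene escapes that control, so successful engineering could reduce native RNA and partly hide its own expression.

Does requiring both transcripts to be low protect us? It helps if THIC stays well above the cutoff, but if THI1 never clears it, we are really scoring THIC alone. We could then discard a working line with modest THIC expression, or keep one that has lost THI1 expression and so boosts only one branch of the pathway. We can't say how often either would happen, and measuring vitamin only in the T6 survivors would never reveal a wrongful discard.

So we can be confident that the panel should ask for a revised rule. We should score each transgene separately against that line's T3 level, using primers that span its junction with a transcribed vector sequence, and keep all twenty lines to T6 with vitamin measured in every generation.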